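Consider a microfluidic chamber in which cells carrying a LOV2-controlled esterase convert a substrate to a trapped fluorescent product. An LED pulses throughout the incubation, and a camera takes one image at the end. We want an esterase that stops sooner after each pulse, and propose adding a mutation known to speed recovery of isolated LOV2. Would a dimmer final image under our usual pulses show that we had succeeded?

The single image sums product from both lit and dark intervals. Assuming instant, saturating activation, exponential shutoff and ample substrate, the mean production rate is

R = B + V[d + (1 − exp(−k(1 − d)P))/(kP)],

where B is dark activity, V the maximum light-driven rate, k the deactivation rate, P the period and d the lit fraction. One image cannot separate B, V and k.

A mutation may alter all three. In yeast, fast and slow versions of the LOV2–Cre fusion LiCre often have high B. T418S still switches, but its inferred k rises far less than its separately assayed isolated-domain recovery rate. Such effects vary between laboratories, so measure your own.

Unlit chambers give B. Test several variants beside the parent, lit and unlit, matching growth time and temperature, and discard leaky or unresponsive ones.

Next use P = 10 and 60 seconds with d = 0.1–0.5. Lower V scales R − B uniformly, whereas higher k costs most under sparse light. Fit both for each construct, and replace the parent only with a variant having acceptable B and sufficiently higher k.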